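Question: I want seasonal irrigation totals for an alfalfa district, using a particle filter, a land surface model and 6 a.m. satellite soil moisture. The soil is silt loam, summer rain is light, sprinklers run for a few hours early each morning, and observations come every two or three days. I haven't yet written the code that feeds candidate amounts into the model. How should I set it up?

Best answer: That code has to decide when the water arrives, and the filter will never question the decision. If a built-in choice explains too little of the signal, the adjustable quantity grows to cover the rest. Brain spectroscopists meet this when they leave large molecules out of a fit: the component for the neurotransmitter GABA can broaden, probably swallowing their signal, while the fit looks clean.

Your adjustable quantity is water. A constant trickle can leave modeled soil persistently drier than morning pulses of the same total, probably because more evaporates. The filter then adds water that nobody applied. A gap of only 0.01 cm³/cm³ can move the estimate by 20% or more, and your season could end up about half again too large.

So give each particle the real watering hours and days. Run the filter as a particle batch smoother, weighting each particle against all the observations in a window, and start with about 100 candidate amounts per window of 16–24 days. Not every lab finds the same effect, so generate synthetic observations from a known morning-watered season and retrieve it under both schedules. Judge them on seasonal bias, because weekly correlation can be excellent with badly inflated totals.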